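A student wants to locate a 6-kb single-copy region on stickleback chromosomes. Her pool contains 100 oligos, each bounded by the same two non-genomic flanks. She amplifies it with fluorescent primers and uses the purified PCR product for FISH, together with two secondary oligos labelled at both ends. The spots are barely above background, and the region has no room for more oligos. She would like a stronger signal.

**1. What is she leaving unused?**

Both PCR strands bind the target, exposing four different flanks. Her secondaries cover only two.

**2. What should she change?**

She should denature four dual-labelled secondaries, comprising both flank sequences and both reverse complements, with the probe and hybridize once. Maximum dyes per strand rise from three to five.

**3. Won't the secondaries pair with each other?**

They can, but a net gain is still expected. Evidence comes from limited plant work, so she should compare zero, two and four secondaries at equal exposure.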